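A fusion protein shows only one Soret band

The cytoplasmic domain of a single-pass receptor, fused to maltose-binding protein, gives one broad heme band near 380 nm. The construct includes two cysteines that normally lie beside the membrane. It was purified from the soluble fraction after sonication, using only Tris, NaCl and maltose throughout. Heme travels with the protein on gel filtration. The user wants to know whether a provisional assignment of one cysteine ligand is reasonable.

A lone band can undercount ligands when the detergent used to extract a membrane fragment displaces a cysteine but leaves heme bound. This protein never met detergent, so there is no reason to compare detergents. Read the spectrum normally and provisionally assign one thiolate. Coelution argues against free hemin, which absorbs similarly. Add imidazole to an aliquot and look for supporting bands near 360 and 421 nm. Then mutate each cysteine to locate the ligand, and confirm thiolate coordination by electron paramagnetic resonance.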